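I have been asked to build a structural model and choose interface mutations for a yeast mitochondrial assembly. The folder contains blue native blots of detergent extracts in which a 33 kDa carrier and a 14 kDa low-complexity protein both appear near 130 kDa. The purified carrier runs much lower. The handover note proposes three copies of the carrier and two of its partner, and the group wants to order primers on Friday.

A rushed model could have us mutating interfaces that do not exist. Lipid and detergent can roughly double a small carrier's apparent mass while it remains monomeric. The low-complexity protein, if disordered, could reach the same position as a self-oligomer, and a real complex containing it might run well above its summed mass.

So I need measured positions before primers. I will run dilutions of each purified protein on native and SDS gels, watching for a ladder that collapses in SDS. I will also try to reconstitute the complex and verify its composition. Above all, I will spike tagged carrier and complex standards into extract, since the low position of purified carrier excludes nothing until conditions match. Then I will blot complete lanes for both proteins.

If the small protein stays at 130 kDa in a carrier knockout, it probably gets there independently. Rescue at measured expression and co-immunoprecipitation will test that reading. Findings elsewhere are inconsistent, so our own controls must decide. I will model only contacts supported by both migration and binding.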